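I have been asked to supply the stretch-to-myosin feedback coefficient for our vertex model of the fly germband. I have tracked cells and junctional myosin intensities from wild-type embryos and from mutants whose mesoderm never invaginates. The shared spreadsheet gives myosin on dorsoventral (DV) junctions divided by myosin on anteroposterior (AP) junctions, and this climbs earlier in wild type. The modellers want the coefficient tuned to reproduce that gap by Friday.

A coefficient tuned to that gap could build in feedback that the embryo doesn't have. Invagination can swing already bright junctions towards DV, raising the ratio with no added myosin. Every simulation would inherit my mistake.

I need a different target. For each cell and frame, I'll fit junction intensity as I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from AP, and take A = √(a² + b²). I must do that before averaging, or differently oriented cells will cancel. After synchronising to extension onset, I'll compare A and dA/dt across embryos, shuffling intensities within cells to find each genotype's noise floor.

The misalignment, |δ| = |½·atan2(−b, −a)|, becomes a separate target for the model's mechanics. If only that differs, I'll hand over a coefficient range that includes zero, with an upper bound drawn from the confidence intervals.

Labs disagree about stretch-driven recruitment, so I shouldn't assume the answer. I'll also check whether our stretching junctions gain myosin density faster than unstretched ones of the same age.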